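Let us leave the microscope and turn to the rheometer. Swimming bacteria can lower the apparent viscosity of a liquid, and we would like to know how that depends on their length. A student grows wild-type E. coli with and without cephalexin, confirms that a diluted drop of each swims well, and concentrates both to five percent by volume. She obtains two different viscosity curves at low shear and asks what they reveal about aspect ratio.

She cannot tell yet. Cephalexin elongation can make cells bearing Antigen 43 aggregate much more, and aggregates affect viscosity too. Her diluted drop hides this because its cells rarely meet. She should examine both concentrates for clumps after a full measurement period. If this adhesin is binding them, she must repeat both curves in a Δflu mutant, which lacks it. First, though, she should confirm that untreated mutants match the parent's collective behavior and chemotaxis, and that elongated mutants swim normally and stay apart. Only with adhesion excluded can she credit shape.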